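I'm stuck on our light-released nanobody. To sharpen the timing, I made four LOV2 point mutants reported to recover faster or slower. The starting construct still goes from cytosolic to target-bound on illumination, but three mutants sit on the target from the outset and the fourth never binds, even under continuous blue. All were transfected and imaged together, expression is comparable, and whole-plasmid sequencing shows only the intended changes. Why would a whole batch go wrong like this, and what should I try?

My best bet is that the mutations damaged the switch itself. Residues that set recovery may also stabilise the dark fold holding the Jα helix, so both fast and slow mutants can end up leaky or unresponsive. Some fusions tolerate them well, so check yours.

1. Test for a broken cage. Adding C450A (AsLOV2 numbering) to a bound mutant blocks photoactivation, so continued binding confirms it. Try several milder substitutions, such as T418S, or the cage-stabilising G528A/N538E pair, screening each dark and lit before measuring kinetics.
2. If the bound mutants are slow ones, they may be accumulating in the lit state under room light or GFP excitation. Keep cells in foil overnight, focus using red light and take a single first frame. If they start cytosolic, dark handling is your fix.
3. The fourth may have lost photoactivation, folding or flavin binding, or may recover too fast to accumulate in the open state. Try five to ten times more blue light, imaging during illumination. If it binds, you need more light or a milder mutation.
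4. A numbering offset could have spoiled all four, since sequencing only confirms your design. Spend five minutes aligning it against the published domain before any recloning.

Run the dark and bright tests first, alongside the parent, as they need no cloning. If neither helps, return to the parent and time its release. If that takes much longer than LOV2 recovery, about a minute, weakening the nanobody's affinity is the better route to sharper timing. Time any working mutant too, since the speed-up in a fusion can be far smaller than in isolated LOV2.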